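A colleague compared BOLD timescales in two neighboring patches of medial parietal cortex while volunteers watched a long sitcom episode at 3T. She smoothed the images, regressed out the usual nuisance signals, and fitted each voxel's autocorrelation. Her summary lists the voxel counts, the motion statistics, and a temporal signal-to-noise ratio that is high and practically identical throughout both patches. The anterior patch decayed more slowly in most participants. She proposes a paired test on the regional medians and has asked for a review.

The paired test is appropriate, and she should run it.

Comparisons like this can go wrong when some voxels sit in an area of signal loss, such as ventromedial prefrontal cortex above the sinuses. After smoothing, voxels there with a low temporal signal-to-noise ratio (tSNR) can show prolonged autocorrelation that passes for slow neural activity. Such maps call for regressing out tSNR and replicating what remains in another acquisition. Support for the effect is uneven across labs, so a reviewer should look at the tSNR values in the data at hand.

Her summary already supplies them. Both patches are far from the sinuses, and signal quality is equally good throughout. There is no gradient in tSNR to produce the difference, and regressing it out would accomplish nothing useful.

She can take each participant's median decay time in each patch, test the paired differences, and give a confidence interval. If the test supports it, she can report that BOLD activity persists longer in the anterior patch, with the durations understood as specific to her acquisition.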